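It is easy to assume that a bigger change in Raman signal at one depth of a liquid crystal means that more molecules turned there. But the electric field that turns them also alters how the sample bends light, changing how much signal is collected. The stimulus acts on both the subject and its detection.

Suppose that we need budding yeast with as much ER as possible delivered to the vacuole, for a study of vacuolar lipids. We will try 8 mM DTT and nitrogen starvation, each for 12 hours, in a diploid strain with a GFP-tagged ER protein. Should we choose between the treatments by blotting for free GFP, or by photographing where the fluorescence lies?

Ask whether either method needs an intermediate step that a treatment could disturb. If so, that disturbance will be credited to the process under study.

| Role | Liquid crystal | Yeast blot |
|---|---|---|
| Stimulus | Electric field | DTT |
| Wanted quantity | Reorientation | ER delivery |
| Step also affected | Focusing | Vacuolar proteolysis |
| Error | Depth differences exaggerated | Delivery underestimated |

At 8 mM, DTT blocks this yeast's vacuolar proteases. Reporter can arrive and stay whole, so the blot might select starvation even if DTT delivers more. The remedies differ: Raman spectra can be corrected with an internal reference band, but the blot has no established correction.

**Choose imaging**, which needs no cleavage.

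- Label the vacuolar lumen with Cpy1-mCherry.
- Correct for background, calculate vacuolar GFP / whole-cell GFP, and subtract the value for untreated cells.
- Confirm narrow differences by electron microscopy, since this ratio is unvalidated and responds to pH.
- Reserve autophagosome counts for fission yeast. Here DTT-induced ER whorls enter directly, so rank by what is inside the vacuole.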